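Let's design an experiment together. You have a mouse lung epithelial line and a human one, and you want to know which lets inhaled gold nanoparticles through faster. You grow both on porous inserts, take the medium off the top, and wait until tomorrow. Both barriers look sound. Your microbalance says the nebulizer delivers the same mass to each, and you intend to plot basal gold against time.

Before you plot anything, picture the surface. Overnight, each line has covered itself with liquid, and one layer may be several times deeper than the other. Gold in that layer is more dilute and has farther to go. You could end up calling the cells slow when the particles have barely reached them.

So grow about ten extra inserts per line, and keep them out of barrier assays that wet the surface. Remove the medium the same way every time, and note when. If your pores are 3 µm, gently scrape away cells growing underneath.

Now comes the measurement that matters most. When you are ready to expose, pipette the liquid off those spares without rinsing. Ten times the microlitres, divided by the area in square centimetres, is the depth in micrometres. Report its mean and standard deviation. Under about 10 µm your pipette fails, so give an upper bound or use confocal imaging.

Measure the depth your nebulizer adds, and include it. Ten times the dose in ng/cm², divided by that total, is your starting concentration in µg/mL. Compare it between lines.

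Next, pilot several doses, since crowded particles in a thin film may clump. You want quantifiable basal gold in a range where the fraction crossing doesn't depend on dose in either line.

Straight after exposure, wash the undersides and change plates, because aerosol can get around the cells. Early and late, collect three separate samples: basal medium, two pooled apical rinses, and cells. Check their sum against deposition in empty wells. Recovering around three quarters is realistic.

Does the deeper culture keep gold on top longer and then catch up? Then suspect the liquid. But the evidence is thin, and there is no validated correction factor. Equalize or vary the depth, recheck the barrier, and see whether the lag follows. You can worry less if depths match or you compare only late, low-dose endpoints.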